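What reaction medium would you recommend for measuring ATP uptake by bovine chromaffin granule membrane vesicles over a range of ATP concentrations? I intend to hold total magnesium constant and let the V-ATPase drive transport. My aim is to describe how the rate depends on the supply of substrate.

Let chloride rise with ATP, because its optimum does, and a single concentration would distort your substrate curve. At pH 7.0 with 5 mM magnesium acetate, pair 1 mM ATP with about 5 mM KCl, increasing linearly to roughly 20 mM KCl for 8 mM ATP. Do not overshoot. Little uptake survives beyond about 50 mM chloride, even though the membrane potential largely holds. Phosphoenolpyruvate and millimolar phosphate or sulfate are inhibitory, so regenerate with creatine phosphate and creatine kinase, and balance your tubes with potassium acetate.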